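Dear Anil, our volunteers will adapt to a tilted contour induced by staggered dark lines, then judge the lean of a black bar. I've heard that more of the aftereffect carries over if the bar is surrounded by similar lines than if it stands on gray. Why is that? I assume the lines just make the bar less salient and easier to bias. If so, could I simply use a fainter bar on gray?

Transfer is indeed greater among similar lines, and mismatched backgrounds weaken aftereffects. The reason is unsettled. For faint bars, reduced salience doesn't explain the background effect, so don't count on dimming as a substitute. Background statistics may alter neural tuning, tying adaptation to its context.

Keep your black bar. Draw it over unstaggered lines with the inducers' orientation, width, spacing and luminance, placed midway between the adaptor's line positions. Counterbalance this with gray, and subtract each background's own unadapted subjective vertical from its adapted value. Compare the shifts within observers and report both.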